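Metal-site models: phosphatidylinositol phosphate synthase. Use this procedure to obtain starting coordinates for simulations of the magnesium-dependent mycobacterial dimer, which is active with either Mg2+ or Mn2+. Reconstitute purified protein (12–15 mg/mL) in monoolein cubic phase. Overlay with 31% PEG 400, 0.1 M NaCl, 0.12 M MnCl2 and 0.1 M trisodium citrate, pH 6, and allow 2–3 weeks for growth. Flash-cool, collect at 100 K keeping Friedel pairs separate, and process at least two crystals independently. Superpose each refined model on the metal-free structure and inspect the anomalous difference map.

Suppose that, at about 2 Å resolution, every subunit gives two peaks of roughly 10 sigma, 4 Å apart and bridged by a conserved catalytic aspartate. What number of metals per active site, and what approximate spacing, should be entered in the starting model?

Enter two metal ions per active site, about 4 Å apart and bridged by the conserved aspartate. This gives four Mg2+ ions in the dimer.

The anomalous map identifies the atoms. Manganese scatters anomalously far more strongly than sodium, water or citrate at usual data-collection wavelengths, and peaks of roughly 10 sigma are well clear of noise. At 2 Å resolution, sites 4 Å apart are readily resolved. Their recurrence in every subunit of independently processed crystals, at a separation typical of carboxylate-bridged metals, supports a binuclear centre.

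The crystals contain manganese and concentrated citrate, so it is reasonable to ask whether magnesium would occupy the same positions. For the count to be wrong, one peak would have to be an adventitious site or part of a manganese–citrate complex that had merely lodged in the pocket. Here both ions are held by a conserved catalytic residue, and the enzyme is active with Mn2+, so that metal can form a working site. Two-metal centres are also characteristic of this family of CDP-alcohol phosphotransferases. Citrate chelates much of the manganese, but the metal is in excess by 20 mM, leaving ample free ion. Citrate may supply some ligands and shift the ions slightly, but the protein carboxylates limit how far they can move. Typical Mg–O bonds are about 2.1 Å, against about 2.2 Å for Mn–O, a difference that minimisation will absorb.

To build the model, place Mg2+ at each refined manganese position and retain the coordinating side chains as they appear in the metal-bound structure. Remove any bound citrate and complete each octahedral coordination shell with water or substrate oxygens, as the simulation requires. Restrain the metal–ligand distances lightly during early equilibration, then let the pair relax from its starting separation of about 4 Å.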